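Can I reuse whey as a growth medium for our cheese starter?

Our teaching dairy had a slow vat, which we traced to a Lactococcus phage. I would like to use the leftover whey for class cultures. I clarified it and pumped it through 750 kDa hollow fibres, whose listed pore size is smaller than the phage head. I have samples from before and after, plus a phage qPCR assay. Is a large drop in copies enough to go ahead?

**Best answer:** No, you need to know whether the filtered whey still infects your starter. Nominal ratings hide a spread of pore sizes. Even oyster herpesvirus can cross 750 kDa fibres at around 5%, leaving enough to kill injected oysters about as reliably as unfiltered material. Escaped phages would likewise multiply in your cultures.

For the oyster virus, 500 kDa is the starting choice, on limited evidence. Your phage may need something much tighter.

Send 10 ml through successively lower cutoffs, concentrating tenfold each time, and restore the fractions to 10 ml with sterile medium. Use qPCR to calculate log10(feed/permeate), then multiply the remaining concentration by the volume each culture receives. SYBR Gold particle counts can help distinguish particles from loose DNA.

Above all, run plaque assays and grow the sensitive starter with each fraction, using untreated whey and clean medium as controls. Take the largest cutoff whose permeate gives no plaques or lysis, and confirm it with full-strength whey. A negative result only covers the volume you tested.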